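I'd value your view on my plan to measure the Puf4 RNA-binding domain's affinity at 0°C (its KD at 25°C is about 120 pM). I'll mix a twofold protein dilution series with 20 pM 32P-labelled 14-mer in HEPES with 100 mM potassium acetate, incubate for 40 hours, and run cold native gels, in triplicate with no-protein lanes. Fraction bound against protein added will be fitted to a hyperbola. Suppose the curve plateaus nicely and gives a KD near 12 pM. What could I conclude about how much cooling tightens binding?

A hyperbola fitted against added protein assumes that nearly all of that protein stays free. For that to hold, the RNA has to be well below the KD, and your 20 pM is above the value you would be reporting. So let me see how much protein the RNA takes up.

At half-saturation, 10 pM of RNA is bound, which uses 10 pM of protein. The midpoint in added protein is therefore the true KD plus 10 pM. At 25°C, adding 10 to 120 would hardly matter. With a midpoint near 12 pM, though, most of the protein is in the complex, and only about 2 pM is free.

Could you just subtract and report 2 pM? I wouldn't trust that, because it is a small difference between two uncertain numbers. An error of 20% in the RNA or active protein concentration would move it by about its own size. A KD of 0.2 pM would give a midpoint of 10.2 pM, which would be hard to distinguish from 12 with twofold dilutions. A quadratic fit is the right model, but it cannot recover much from a curve that mostly counts RNA molecules. The good plateau doesn't help either, since a stoichiometric titration plateaus too.

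I'd repeat the series at several lower RNA concentrations, ideally reaching 1 pM or less if your label allows, and look for the point at which the fitted KD stops falling. If the signal runs out first, measure the association and dissociation rates at 0°C and calculate KD as koff divided by kon.

For now, 12 pM is only an upper limit on the KD. You could conclude that cooling tightens binding at least about tenfold, and probably considerably more, but this experiment cannot tell you how much more.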